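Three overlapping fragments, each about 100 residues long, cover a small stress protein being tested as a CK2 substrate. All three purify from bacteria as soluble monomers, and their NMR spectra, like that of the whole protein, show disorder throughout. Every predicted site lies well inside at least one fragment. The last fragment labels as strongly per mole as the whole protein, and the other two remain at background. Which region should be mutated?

Signal is proportional to the amount of substrate multiplied by the phosphate added per molecule. That second factor requires both a suitable site and access to it. A blank therefore means either that no site reacts or that a reactive site is hidden. When a domain may have misfolded in bacteria, shorter nested pieces help separate these explanations.

These fragments are already short, soluble, and disordered, so neither a fold nor an aggregate blocks access. Accept the blanks, change the last fragment's candidate sites to alanine, and confirm the loss of labeling in the whole protein.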